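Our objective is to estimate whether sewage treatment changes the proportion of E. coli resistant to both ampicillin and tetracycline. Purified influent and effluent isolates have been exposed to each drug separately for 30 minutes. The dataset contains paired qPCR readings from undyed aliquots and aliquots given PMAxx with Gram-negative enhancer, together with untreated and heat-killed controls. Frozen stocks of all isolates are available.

Both drugs shared the enhancer, which can silence resistant cells after ampicillin and so undercount dual resistance. Drug-free controls cannot detect this.

Before estimating proportions, we will compare dye with and without enhancer on drug-exposed resistant and susceptible references. For each drug, we will require ΔCt (dyed minus undyed) to stay near live values in resistant cells and rise in susceptible cells. We anticipate retaining enhancer only for tetracycline, although supporting evidence is sparse. Existing ampicillin signal losses will remain indeterminate until retested alongside both exposed references and confirmed by broth microdilution.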